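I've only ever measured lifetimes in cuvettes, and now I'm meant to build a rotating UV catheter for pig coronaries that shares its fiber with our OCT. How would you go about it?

I'd build it around one double-clad fiber, with 1310 nm OCT in the core and 355 nm excitation and returning fluorescence in the inner cladding. Choose a pure silica inner cladding and test a sample for UV loss and fluorescence. Minimize UV entering the germanium-doped core, which fluoresces in the same bands as tissue. That background comes mainly as an early burst from the launch end, so keep about 1.6 to 3 m between the rotary joint and tip. The round trip of 10 ns per meter should let it fade before the tissue signal arrives.

Combine the beams with a dichroic at a free-space rotary joint, since standard OCT joints generally won't handle UV. This is the hardest part, so buy it or collaborate if you can. At the tip, use an angle-polished fused silica ball lens with an aluminum reflector, driven by a torque coil inside a roughly 1 mm sheath. Screen sheaths and glues under UV, since glow near the tip arrives with the tissue signal, and avoid ordinary GRIN lenses and polyimide in the light path.

Cuvette-style photon counting is usually too slow here, so record whole decays. Use a laser with pulses of about 1 ns or less, fast PMTs or avalanche photodiodes, and a digitizer running at 2.5 GS/s or more. Bands near 390, 450 and 540 nm emphasize collagen, elastin and lipid-rich tissue, respectively. At 20 kHz and 20 rotations per second, averaging ten pulses gives 100 points per turn, and a 4 mm/s pullback gives 200 µm pitch. Synchronize both systems to the motor encoder, enclose the UV and wear suitable goggles.

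Start with a stationary fiber and a dye you know, recording the instrument response and a saline background. Open your analysis gate in the valley between the fiber burst and the dye pulse, and check that the burst doesn't saturate the detector. If saline isn't flat inside the gate, lengthen the fiber or subtract that background. Then rotate the fiber inside a tube of that dye, where lifetime should be independent of angle, before trying excised arteries. Flush well with saline, because blood absorbs both excitation and emission.

If the shared fiber glows too much even after gating, a separate UV fiber alongside is cleaner but complicates rotation. For excised vessels, you can get your first images without any joint by rotating the artery instead.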